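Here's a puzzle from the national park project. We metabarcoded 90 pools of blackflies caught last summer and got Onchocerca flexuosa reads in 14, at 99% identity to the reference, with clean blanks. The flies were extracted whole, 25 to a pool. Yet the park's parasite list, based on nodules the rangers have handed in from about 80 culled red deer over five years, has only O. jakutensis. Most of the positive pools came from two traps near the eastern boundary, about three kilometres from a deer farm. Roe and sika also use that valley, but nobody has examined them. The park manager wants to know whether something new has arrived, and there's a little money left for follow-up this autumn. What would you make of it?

My best bet is that O. flexuosa is really there and has been overlooked. When red deer are skinned, O. jakutensis nodules come away with the hide, whereas O. flexuosa nodules tend to stay on the carcass, in the fascia of the back muscles. Ask the rangers where they look. If it's only hides, O. flexuosa could have been common all along. Fourteen pools with clean blanks is persuasive, provided your marker separates it from its relatives and the reference is sound.

The farm is the next likeliest source, since blackflies can travel three kilometres. Sika or roe come third, as red deer are the usual host. Whole flies can contain microfilariae from a recent meal, so the reads don't establish transmission in the park.

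I'd first confirm a few positive extracts by cox1 PCR and Sanger sequencing, and barcode archived nodules, though those from hides can't rule it out. Spend the rest on examining 20 to 30 adult red deer at skinning, split between the east and elsewhere, plus available sika, roe and farm animals. Before trimming, search each carcass from shoulder blades to sacrum and over the thighs, along with its hide. Record each nodule's surface and sequence the worms, since the separation may vary with host and skinning technique. Ask the farm about recent imports too.

Archived or widespread positives would suggest an established parasite, while positives concentrated on the farm would point there. If carcasses are unavailable, trap towards the farm next summer.

For now, tell the manager that it's a probable new record for the park, with no evidence yet of a recent arrival.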